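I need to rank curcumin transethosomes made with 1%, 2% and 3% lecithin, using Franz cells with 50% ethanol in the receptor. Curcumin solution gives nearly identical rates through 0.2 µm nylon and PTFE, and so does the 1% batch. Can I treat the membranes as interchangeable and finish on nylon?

Not yet. Put every batch on both membranes, especially the 3% one. Lipid-rich vesicles may cling to a membrane and appear severalfold slower, enough to flip the order, even when solution and lean vesicles agree. For each batch, compare the rate and lag from a plot of release against root time, along with the drug extracted from the used membrane into ethanol. Discard a membrane that slows release, delays it and retains more curcumin. Do not favor the one separating vesicles furthest from solution, because it may be causing that separation.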